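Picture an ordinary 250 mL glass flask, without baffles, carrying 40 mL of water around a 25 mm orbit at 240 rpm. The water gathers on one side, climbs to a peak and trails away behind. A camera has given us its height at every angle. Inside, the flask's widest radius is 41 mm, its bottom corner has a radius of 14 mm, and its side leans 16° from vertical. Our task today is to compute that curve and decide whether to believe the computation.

We begin with the drawing, because that is where you can lose the most. You will want to sketch a quarter circle and put a cone on it. Now run a finger up real glass. Can you feel a corner? Your sketch has one.

It misplaces the wall by only about half a millimetre, and for stationary water that would hardly matter. Our water streams across it. The computed peak and tail can sink by up to some 15 mm, and the tail grows a false shoulder at the join. An inviscid model with the same corner may agree with yours, which proves nothing about the glass.

So let the arc turn through 90° + α, here 106°. With corner radius r and widest radius R, the cone starts at height r(1 + sin α), or 17.9 mm, and radius R − r(1 − cos α), or 40.5 mm. That removes most of the error. Adjusting contact angle or surface tension buys very little, as does resolving the water film.

Second, set the water moving in a volume-of-fluid solver. Apply a rotating horizontal acceleration of (2πn)²d₀/2. With n at four revolutions per second and d₀ at 0.025 m, that is 7.9 m/s². Choose 140 µm wall cells and k-ω SST, since assuming laminar flow can halve the power.

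Third, trace where liquid fraction crosses 0.5 against angle from the centrifugal force. Try distances from 0.05 to 1 mm off the glass. A flat trace means film, so go inward until the shape holds steady.

Fourth, compare front, peak and tail individually. Allow the peak to fall 3 mm short. The tail fades into film and is harder to judge, but watch for that shoulder.

Finally, integrate viscous and turbulent dissipation and compare it with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2), where d = 2R, V is the fill and Re = ρnd²/η, for density ρ and viscosity η.

How much the corner costs at other settings is not well established. You can find out for yours by running both walls.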